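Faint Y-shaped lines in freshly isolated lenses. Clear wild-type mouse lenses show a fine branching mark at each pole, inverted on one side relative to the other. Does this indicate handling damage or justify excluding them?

No, these are the normal lens sutures, and they are no reason to exclude a lens. They form where the ends of fiber cells meet at each pole. In mice, the anterior and posterior patterns are typically Y-shaped and offset by about 60 degrees, so one looks inverted relative to the other. Their visibility changes with lighting and focus, and some variation in branching is normal, especially in older animals.

Handling damage looks different. Exclude lenses with a torn capsule, protruding fiber material, a persistent dent or a white patch where the forceps touched. A suture that widens into a cleft, collects vacuoles or develops spreading haze also suggests injury or osmotic stress, whereas a fine line in clear tissue is healthy.

If you are unsure about a particular lens, photograph it against a dark background with side lighting, leave it in equilibrated medium at 37°C for an hour or two, and look again. Normal sutures stay fine, while damage usually becomes more obvious. Assess lenses warm, because young ones can develop a reversible central clouding when chilled.

The sutures are also handy for mounting, since they mark the poles. With a Y centered and facing you, you are looking along the optical axis and the equator is the outer rim.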